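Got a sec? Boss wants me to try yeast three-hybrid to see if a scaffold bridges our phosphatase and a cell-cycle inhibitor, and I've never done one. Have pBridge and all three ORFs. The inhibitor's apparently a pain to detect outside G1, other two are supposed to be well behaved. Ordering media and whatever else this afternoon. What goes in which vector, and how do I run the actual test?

Put the phosphatase in pBridge MCS I (Gal4 BD fusion), the scaffold in MCS II (methionine-repressible), and the inhibitor in pGADT7, where strong expression should help. Bridging shows up as reporter activity that depends on the scaffold.

- Order pGADT7, a reporter strain such as AH109, transformation reagents, methionine, 3-AT, MG-132 as a fallback, and HA and Gal4 BD antibodies. Get SD dropouts lacking Leu/Trp, Leu/Trp/Met and Leu/Trp/Met/His. Confirm that your strain grows without methionine, as some don't.
- Cotransform and select on SD lacking Leu/Trp. Include controls omitting each protein in turn, plus a known positive pair. The no-scaffold control matters most because the promoter leaks.
- Grow three colonies each overnight without methionine, wash, adjust to OD600 0.5, and spot 5 µl of tenfold dilutions on the His dropout with and without 1 mM methionine. Spot plates containing histidine too, to reveal toxicity.
- Read after three to five days at 30°C, using the lowest 3-AT level that silences the bait control (try 0 to 10 mM).

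Blot for all three before trusting a negative, since yeast may degrade the inhibitor outside G1 too. If it's missing, try a version lacking its degron, or block the proteasome with plates containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS (for uptake), alongside DMSO/SDS controls. That dose is only a starting point, so check that cells still grow and the inhibitor's band rises. If the inhibitor slows growth, try a version with its inhibitory activity disabled. If the phosphatase autoactivates, swap it with the inhibitor.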